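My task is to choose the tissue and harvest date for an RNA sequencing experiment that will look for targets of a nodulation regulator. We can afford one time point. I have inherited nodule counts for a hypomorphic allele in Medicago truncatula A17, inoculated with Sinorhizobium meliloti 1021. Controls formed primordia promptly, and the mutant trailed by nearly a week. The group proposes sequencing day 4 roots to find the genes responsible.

The whole budget rests on the assumption that this allele fails at initiation, and I cannot yet support that. A17 does less well with 1021 than with S. medicae WSM419, and a weaker partner can push a hypomorph's apparent defect earlier despite prompt controls. Day 4 libraries might mostly contrast roots that have primordia with roots that lack them, missing the regulator's later targets.

I will therefore spend a month on phenotyping first. Mutant and wild type will get each strain in parallel at one density. I will look at infection threads on day 3, record primordia and white and pink nodules on days 4, 10 and 18, and test whether the genotype gap differs by strain. Acetylene reduction at three weeks and sections of pink WSM419 nodules at four will probe later function.

An early defect with both strains would justify early roots. If WSM419 gives a normal start but poor maturation, I will sequence its nodules just before the genotypes diverge. Support for such strain effects is limited, so I will let the pilot choose.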